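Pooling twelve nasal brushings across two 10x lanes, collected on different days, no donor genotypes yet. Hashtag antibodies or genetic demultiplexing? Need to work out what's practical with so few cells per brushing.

I'd use genetic demultiplexing, since hashtag staining and washes cost cells you can't spare. Souporcell or Vireo works without reference genotypes, provided the brushings come from different people.

Cryopreserve each brushing on collection, then thaw together and pool before the final wash. Run six donors per lane, balancing study groups and loading roughly 15,000 to 20,000 cells if available. Aim to recover at least a few hundred per donor, and test the freeze and thaw on a spare brushing first.

The resulting groups are anonymous, so save a cheek swab from everyone for SNP array genotyping or bulk sequencing to match them to donors.

Hashtags are better if donors repeat within a lane or genotyping isn't possible. In that case, pilot the staining on nasal cells.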